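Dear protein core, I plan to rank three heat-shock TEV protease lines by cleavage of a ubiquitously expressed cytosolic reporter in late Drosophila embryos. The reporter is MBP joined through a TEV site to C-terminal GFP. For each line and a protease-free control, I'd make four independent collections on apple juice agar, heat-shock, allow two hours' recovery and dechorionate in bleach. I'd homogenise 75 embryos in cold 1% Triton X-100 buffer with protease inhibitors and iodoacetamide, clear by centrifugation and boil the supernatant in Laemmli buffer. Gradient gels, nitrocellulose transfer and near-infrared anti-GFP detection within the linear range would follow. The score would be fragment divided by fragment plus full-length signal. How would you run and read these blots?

The blot must distinguish a reporter of about 70 kDa from a GFP fragment of about 27 kDa. A gradient gel separates these easily, and both avoid the abundant yolk proteins near 45 kDa. At roughly 1 µg of protein per embryo, 75 embryos should supply several lanes. Both species should be soluble in Triton and each carries one GFP, so clearing and detection should treat them similarly. Unequal transfer could distort the absolute fraction, but a consistent bias would preserve the ranking.

Cleavage after lysis is a plausible concern because TEV resists many standard inhibitors. However, iodoacetamide attacks its catalytic cysteine, and roughly 1 µl of embryos is diluted many tens of times into cold buffer. Little further cutting is likely. The protease-free control will expose any similar fragment produced by endogenous enzymes.

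The harder question is whether substrate runs out before collection. As a rough illustration, 100 nM TEV with a catalytic efficiency of 3,000 per molar per second gives a substrate half-life of about 40 minutes, or nearly 90% cleavage in two hours. Lines making three and ten times as much would both reach essentially 100%. Actual concentrations are unknown, and induction takes time, but this ceiling is plausible. Continued reporter synthesis could even leave a faint full-length band that disguises the plateau. Linear detection cannot recover differences once the reaction has finished.

I would keep the extraction, blot and score, with one precaution: first sample each line at roughly 0, 30, 60 and 120 minutes of recovery, then rank at a common time when the fastest is still clearly below its plateau. Keep two hours if it qualifies. I am unsure whether saturation will occur, but fairly confident that this check leaves little risk of a misleading ranking.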